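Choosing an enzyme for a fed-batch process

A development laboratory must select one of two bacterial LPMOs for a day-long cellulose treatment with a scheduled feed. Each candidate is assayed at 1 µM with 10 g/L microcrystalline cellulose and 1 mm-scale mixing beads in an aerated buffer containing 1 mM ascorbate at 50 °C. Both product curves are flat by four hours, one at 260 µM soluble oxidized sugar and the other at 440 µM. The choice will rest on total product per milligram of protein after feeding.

Establish the best feed for each candidate before ranking them. A standard feed of enzyme plus ascorbate looks fair, but it can distort the comparison. These plateaus correspond to less than half the ascorbate supplied, at about one molecule per cleavage, and may mark enzyme inactivation with reductant to spare. Fresh enzyme alone can then restore production. A further 1 mM ascorbate can reduce the yield, probably through peroxide damage, and may penalize the less stable candidate more.

For each stalled suspension, compare an unfed portion with portions given copper-loaded enzyme only, ascorbate only, the two together, or cellulose and ascorbate. Repeat the initial doses. Allow about 20 hours, then quantify oxidized dimers and trimers in endoglucanase-treated filtrates, adjusting for added volume.

Where enzyme alone restores production, adopt that feed unless the combination outperforms it. Rank each candidate under its own best feed, dividing total product by all the protein added.

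Few enzymes have been characterized in this way. Repeat the comparison under process conditions if these involve lignin, free copper, another reductant or peroxide feeding.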